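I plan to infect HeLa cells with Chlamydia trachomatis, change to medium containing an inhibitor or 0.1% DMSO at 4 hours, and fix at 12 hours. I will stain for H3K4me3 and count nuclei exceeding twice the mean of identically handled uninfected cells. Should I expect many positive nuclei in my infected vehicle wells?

Your controls get a medium change, so it is sensible to ask whether the baseline could be hiding something. References with their own activity do this, as when supposedly unbound RNAs bind a splicing-deposited complex weakly and make its real targets look less enriched. With Chlamydia, refeeding at 24 hours partly suppresses the hypermethylation otherwise seen at 48.

That loss requires a phenotype that would have developed by the time of fixation. You are stopping at 12 hours, and hypermethylation is rare throughout the first day, even without refeeding.

Expect few positive nuclei, with infected vehicle wells close to uninfected ones. Go ahead with equal medium changes and your usual vehicle control. Read a low count as normal for early infection, and limit your conclusion to that time point.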